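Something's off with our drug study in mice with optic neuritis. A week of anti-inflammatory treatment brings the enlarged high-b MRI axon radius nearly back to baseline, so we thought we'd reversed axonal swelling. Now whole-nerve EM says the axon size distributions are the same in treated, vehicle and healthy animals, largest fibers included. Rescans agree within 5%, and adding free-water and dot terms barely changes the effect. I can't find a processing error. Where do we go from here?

Your drug may well be reducing inflammation that the model reads as axon radius. Water restricted in immune cells and glia, including thick glial processes, may reproducibly mimic large axons, and neither added term captures it.

1. Test cellularity first. Stain remaining nerves for Iba1, CD3 and GFAP, or count cells in your existing EM, and measure process thickness and area fraction. These should track MRI radius within groups. If so, try a sphere compartment, ideally with several diffusion times, though it won't capture processes.
2. With two dense high-b shells, compare spherical mean and spherical variance radii. A gap unexplained by noise or assumed axial diffusivity suggests non-axonal signal, so see whether treatment narrows it. Variance cancels round cell bodies, but processes can inflate both radii, usually the spherical mean one more, so agreement doesn't exclude glia.
3. Check longitudinal sections for beading, since sparse cross-sections can miss focal swellings. Match the level to your MRI region.
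4. If all are negative, scan nerves before and after fixation, which can mask swelling.

Meanwhile, calculate the MRI-weighted effective radius from each animal's EM to quantify the mismatch. Report a reproducible treatment response in the MRI measure, and hold off claiming reversed axonal swelling.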